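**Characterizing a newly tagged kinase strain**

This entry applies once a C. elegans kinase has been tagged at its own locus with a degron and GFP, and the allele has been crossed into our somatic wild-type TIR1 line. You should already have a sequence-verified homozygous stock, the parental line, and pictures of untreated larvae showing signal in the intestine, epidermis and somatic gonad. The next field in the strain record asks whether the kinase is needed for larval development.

1. **Test with both IAA and K-NAA, on separate plates.** This step does most to prevent a wrong entry. K-NAA alone is convenient because it dissolves in water, but the choice of auxin can change the stage of arrest or whether arrest occurs at all. Neither is dependably more potent. Few targets have been compared, so check yours directly.

2. **Use 4 mM of each, with its own control.** Add 10 mL of 400 mM IAA in ethanol per liter of medium, and match it with 1% ethanol plates. Match K-NAA with plain plates. Some IAA phenotypes are weak or absent at 1 mM. If plates are scarce, begin with one auxin and take every weak or negative result to the other.

3. **Put the TIR1-only parent on all four media.** It should grow normally, which excludes general toxicity. A known responder confirms that a batch is active, but cannot select the auxin for your kinase.

4. **Follow at least 100 synchronized worms per medium.** Log stage and percent arrest every day through day four, because delayed larvae may catch up. Check adult gonads, since reaching adulthood does not guarantee normal development.

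5. **Image several tissues after two hours or longer.** Clearance can take up to about two hours when the TIR1 construct carries a degradable reporter. Never use rapid GFP loss as grounds for skipping the second auxin. It does not predict phenotype strength, possibly because the cells responsible lie elsewhere.

6. **Enter "required" for reproducible arrest on either auxin.** Controls must be healthy. Growth on the other compound does not undo the finding.

7. **Reserve "no requirement detected" for normal development and verified depletion on both.** If the worms grow but GFP remains or cannot be measured, enter "inconclusive." Confirm important negatives with a null allele, because an invisible amount of kinase may be enough.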